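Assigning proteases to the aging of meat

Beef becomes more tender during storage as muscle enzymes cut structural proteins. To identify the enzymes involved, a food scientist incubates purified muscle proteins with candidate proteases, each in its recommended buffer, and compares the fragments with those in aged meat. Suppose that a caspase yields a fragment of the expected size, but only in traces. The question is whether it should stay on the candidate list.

A protease should be judged across the pH range of the material in which it acts. Muscle falls from about neutral to roughly pH 5.5 after slaughter, so the recommended buffer may overstate or understate cleavage.

Cell death research supplies a caution. Gasdermin E is a poor caspase-8 substrate in standard buffer and a considerably better one at pH 6.5. Caspase-8 cuts at Asp270, just as caspase-3 does, and seems to make caspase-3 dispensable in acidified cells. The evidence is sparse and does not predict how muscle proteins will behave.

Prepare a mixed MES and HEPES assay buffer at pH 7.4, 7.0, 6.5, 6.0 and 5.5, adjusting it at the incubation temperature. Combine 2 µM substrate with 100 nM enzyme and measure the fraction cleaved at 0, 30 and 120 minutes. Include substrate alone at every pH, because contaminating proteases may become active in acid. Verify the product with an inhibitor and, where available, a cleavage-site mutant.

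Base the decision on cleavage at the pH the meat has when the fragment appears. Matching fragment size alone cannot identify the enzyme, since proteases may share a site.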